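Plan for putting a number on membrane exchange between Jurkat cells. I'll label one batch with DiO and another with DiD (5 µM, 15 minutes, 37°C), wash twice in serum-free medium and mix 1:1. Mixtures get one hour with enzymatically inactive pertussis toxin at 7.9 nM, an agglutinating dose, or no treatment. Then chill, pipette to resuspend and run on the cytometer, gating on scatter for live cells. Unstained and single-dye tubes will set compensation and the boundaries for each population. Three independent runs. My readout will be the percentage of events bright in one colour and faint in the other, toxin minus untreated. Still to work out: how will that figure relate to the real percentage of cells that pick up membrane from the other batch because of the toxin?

DiO and DiD sit in the lipid bilayer and travel with it. A cell that acquires a patch of foreign membrane stays bright in its own colour and gains a small fraction of the donor's signal.

Could toxin-induced clumps mimic that? A mixed pair carries a whole cell's worth of each dye, so it is bright in both. Even a three-to-one clump shifts the balance only about threefold. Mimicking a faint signal would take a very lopsided aggregate, which the scatter gate would exclude, or a barely labelled partner, which should be rare with this staining. Clumps therefore fall largely outside my readout.

Subtracting the untreated mixture removes spontaneous exchange and dye carryover. Summing the two bright/faint populations counts transfer in both directions.

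The figure should be a reasonable estimate of the percentage of cells acquiring membrane from the other batch because of the toxin. If anything it will run low, since very small transfers stay below the boundary and recipients still stuck in clumps go uncounted.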